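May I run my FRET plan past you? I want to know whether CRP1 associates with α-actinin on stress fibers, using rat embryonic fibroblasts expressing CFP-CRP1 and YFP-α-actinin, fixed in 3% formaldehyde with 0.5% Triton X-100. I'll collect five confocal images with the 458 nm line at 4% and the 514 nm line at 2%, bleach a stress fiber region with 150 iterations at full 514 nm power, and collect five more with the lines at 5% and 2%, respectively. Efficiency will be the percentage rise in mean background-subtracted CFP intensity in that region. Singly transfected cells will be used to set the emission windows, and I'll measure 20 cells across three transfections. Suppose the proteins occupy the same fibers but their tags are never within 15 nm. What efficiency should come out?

Acceptor photobleaching works because destroying YFP stops it taking energy from nearby CFP, so CFP brightens. With a Förster radius of roughly 5 nm, tags 15 nm apart transfer only about 0.1%, so your true efficiency is essentially zero.

Could drift or repeated imaging raise the donor signal anyway? Fixed cells barely move, focus drift has no consistent direction, and ten low-power scans should, if anything, dim CFP slightly. But your 458 nm line goes from 4% before the bleach to 5% afterwards, and that does matter. CFP emission is roughly proportional to excitation at these powers, so it will rise by a factor of 5/4 in every cell. Background subtraction and averaging will not remove that.

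You should therefore get an apparent efficiency of about 25%, give or take laser calibration and a little donor bleaching, with no real FRET. Keep the 458 nm power identical before and after, and check that unbleached fibers and bleached CFP-only cells show no rise. Your result should then be near zero.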